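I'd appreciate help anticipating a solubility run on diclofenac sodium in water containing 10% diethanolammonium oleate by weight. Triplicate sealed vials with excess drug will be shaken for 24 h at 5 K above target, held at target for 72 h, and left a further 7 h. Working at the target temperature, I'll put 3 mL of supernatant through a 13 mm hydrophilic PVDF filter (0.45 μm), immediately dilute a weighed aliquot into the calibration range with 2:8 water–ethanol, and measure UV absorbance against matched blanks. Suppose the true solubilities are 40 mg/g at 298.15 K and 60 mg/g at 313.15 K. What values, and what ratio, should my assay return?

The shake-flask method measures the liquid in equilibrium with excess solid. Your warm start speeds dissolution, and the following 79 hours with crystals present let the surplus come back out and settle. Filtering at temperature and diluting immediately preserve that concentration, while matched blanks remove the oleate's contribution to absorbance.

The filter could adsorb some diclofenac, but the amounts are very unequal. Your 3 mL carries roughly 120 to 180 mg of drug, whereas a 13 mm hydrophilic PVDF membrane would bind perhaps tens of micrograms. Even a generous 0.1 mg loss is under 0.1%, smaller than ordinary dilution error. Adsorption would matter at micrograms per millilitre, but it is negligible here.

Your assay should therefore return about 40 mg/g at 298.15 K and 60 mg/g at 313.15 K, giving a warm-to-cool ratio of 1.5, with triplicates probably agreeing within a few percent.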